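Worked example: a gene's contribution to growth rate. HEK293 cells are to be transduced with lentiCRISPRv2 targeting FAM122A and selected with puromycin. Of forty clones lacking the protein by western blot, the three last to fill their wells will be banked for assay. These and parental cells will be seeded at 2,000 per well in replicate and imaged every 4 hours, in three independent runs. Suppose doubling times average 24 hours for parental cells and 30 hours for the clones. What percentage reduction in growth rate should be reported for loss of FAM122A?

Growth rate is inversely proportional to doubling time, so these clones grow at 24/30 of the parental rate, or 20% slower. Attributing that to FAM122A requires them to be representative of cells lacking it.

Could clonal quirks or off-target cuts be responsible? Averaging several randomly chosen clones would dilute such effects, but these were the last three of forty to fill their wells. They were picked for slow growth, the very trait being measured. HEK293 clones vary heritably, and the slowest few could easily double six hours later than the parent even if the gene did nothing. All forty lack the protein, so its absence cannot explain why these three lagged behind the rest. Three independent runs only measure the same biased choice more precisely.

A fair estimate needs randomly chosen knockouts or edited pools, compared with similarly handled non-targeting controls, ideally with rescue by re-expression. No percentage should be reported for loss of FAM122A from these data. The 20% describes three selected slow clones, and the gene's effect is probably smaller and could be zero.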